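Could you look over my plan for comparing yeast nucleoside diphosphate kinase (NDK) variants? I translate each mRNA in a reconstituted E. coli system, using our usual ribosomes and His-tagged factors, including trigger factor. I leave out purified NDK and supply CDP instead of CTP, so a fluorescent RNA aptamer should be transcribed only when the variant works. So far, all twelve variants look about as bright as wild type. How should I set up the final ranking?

Trigger factor purified from E. coli can carry high host NDK activity even after stringent repurification, so dead variants could look active. Omit this chaperone, since translation does not require it. If your variants need it, use only a batch shown to be clean. Give the other tagged proteins two successive stringent affinity passes, and wash the ribosomes twice with 0.33 M KCl and 1% Triton X-100. Expect less protein. Evidence comes from one laboratory, so confirm that wild-type mRNA clearly beats a no-mRNA control before ranking anything.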